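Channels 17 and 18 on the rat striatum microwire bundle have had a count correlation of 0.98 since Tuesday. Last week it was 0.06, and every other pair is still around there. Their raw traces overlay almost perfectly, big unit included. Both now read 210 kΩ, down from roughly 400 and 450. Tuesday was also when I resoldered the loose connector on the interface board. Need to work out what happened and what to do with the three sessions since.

I almost certainly bridged 17 and 18 while resoldering. In parallel, 400 and 450 kΩ give 212 kΩ, matching the reading. With the board disconnected from the rat and headstage, I'll check for near-zero resistance between those pins, wick off the bridge and clean with isopropanol. If the board is fixed to the implant, I'll inspect under magnification instead, since a multimeter could pass current through the brain. Impedances and correlation should recover after repair.

The three sessions are usable, but the two signals can't be unmixed. I'll drop 18, re-sort 17 as one flagged, merged channel, and recompute any common reference. Well-isolated units can count once, but both channels stay out of analyses of pairwise correlations or unit tracking across Tuesday. If the bridge is unreachable, I'll keep treating them that way.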